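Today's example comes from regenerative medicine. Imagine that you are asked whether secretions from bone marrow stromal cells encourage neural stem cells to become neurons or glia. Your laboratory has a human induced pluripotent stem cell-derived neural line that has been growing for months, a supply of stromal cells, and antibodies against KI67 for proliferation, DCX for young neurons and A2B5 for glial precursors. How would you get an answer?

Most of us would put the growing cells into Neurobasal/B27, add the supernatant and stain a week later. If KI67 dropped and nothing else changed, we would say that the secretions affect only division.

But a culture can report one response and miss another. With monocyte secretions, Neurobasal/B27 can leave both lineage markers flat, although the same material raises them in a different base. Proliferation falls either way. We do not know why, and the evidence comes from one embryonic stem cell-derived line, so for stromal cells you must test it yourself.

Your first and biggest decision is therefore the recipient medium. Begin with KnockOut DMEM/F-12 containing 2% B27, and run a second base with the same supernatant batch. Judge each by its replicate scatter and its response to a known inducer. Keep the B27, because N2 can be too noisy for screening.

Second, go to the freezer for cells below passage 10. Months of expansion can erase the glial response and weaken the neuronal one. Healthy spheres and staining for NESTIN, SOX1 and SOX2 offer no guarantee.

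Third, choose the collection medium separately. For monocytes, you would use one million cells per millilitre for 48 hours in serum-free StemPro neural medium. Adapt that to stromal cells and check their viability. Avoid RPMI with 10% serum, which can inhibit differentiation by itself.

Fourth, treat for eight days at 5%, 12.5% and 25%, giving every dose its own identically incubated cell-free control.

Finally, model each marker as percent positive ~ conditioning × basal medium × dose + (1 | experiment). Add donor effects and conditioning × passage if those vary. Look at the interactions, since equal averages can hide unequal responses.

You may believe a negative answer when it survives in early-passage cells across media where your positive control works. And remember that a positive answer shows only early differentiation in a dish.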